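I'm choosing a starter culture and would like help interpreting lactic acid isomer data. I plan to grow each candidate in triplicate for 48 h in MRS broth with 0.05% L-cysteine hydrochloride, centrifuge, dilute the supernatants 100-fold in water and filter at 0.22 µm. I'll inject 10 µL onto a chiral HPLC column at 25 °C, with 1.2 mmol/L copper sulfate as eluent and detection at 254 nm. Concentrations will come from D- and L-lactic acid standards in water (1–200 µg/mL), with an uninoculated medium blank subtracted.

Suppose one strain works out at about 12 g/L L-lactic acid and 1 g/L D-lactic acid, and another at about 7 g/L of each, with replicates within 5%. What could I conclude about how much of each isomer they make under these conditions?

You could conclude that the first strain makes mainly L-lactic acid, about 12 g/L L and 1 g/L D (92% L), while the second makes an essentially racemic mixture, about 7 g/L of each. Their totals are similar, at 13 and 14 g/L, but the second makes roughly seven times as much D-lactic acid.

After dilution, those concentrations are about 120, 10 and 70 µg/mL, all within your calibration range. The differences between strains in each isomer are also far larger than the 5% replicate spread.

Could standards in water misrepresent samples from broth? That would require broth components to change the detector response appreciably. You are measuring UV absorbance of copper-lactate complexes, so there is no ionisation step to suppress, as there would be in mass spectrometry. The broth is diluted 100-fold and then separated on the column, with copper continuously supplied by the eluent. Cysteine can bind copper, but only about 0.03 mmol/L is present in the injected sample, against 1.2 mmol/L copper. The medium blank accounts for lactate and background peaks already in the MRS. Any remaining bias should be much too small to alter this comparison, so aqueous standards are suitable.

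If you want a starter that gives mostly L-lactic acid under these conditions, choose the first strain.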